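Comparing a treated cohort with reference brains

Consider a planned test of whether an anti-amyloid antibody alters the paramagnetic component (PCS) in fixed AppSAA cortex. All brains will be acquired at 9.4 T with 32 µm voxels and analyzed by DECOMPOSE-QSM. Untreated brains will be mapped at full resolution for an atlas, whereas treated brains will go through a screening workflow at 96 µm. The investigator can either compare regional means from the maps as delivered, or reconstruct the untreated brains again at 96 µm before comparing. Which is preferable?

The untreated brains should be reconstructed again. In this preparation, downsampling followed by reprocessing raises regional mean PCS and lowers the diamagnetic magnitude, |DCS|. The diamagnetic fraction, |DCS|/(|DCS|+PCS), therefore falls. An antibody that did nothing could appear to have added iron and removed diamagnetic material.

Using the delivered maps seems safe because large voxels tend to underestimate net susceptibility magnitude. One might reason that any rise in PCS had survived a handicap and must be real. The separated components do not both shrink, however, and the mismatch itself favors higher PCS in the treated group.

The following procedure matches the data and measures the shift.

1. Return to the k-space of the untreated brains. Holding the field of view fixed, retain the central half along each axis for 64 µm voxels and the central third for 96 µm.
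2. At each size, repeat phase unwrapping, background removal, inversion and decomposition with the pipeline used for the treated brains. Averaging completed maps into larger blocks omits these stages and is no substitute.
3. Extract mean PCS and |DCS| from identical cortical regions, excluding prominent vessels and artifacts. A rise in the first with a fall in the second gives the shift relative to 32 µm. Flat values indicate that it matters little across this range.
4. Where a shift appears, repeat the series in plaque-free cortex. A much weaker shift there points to plaques, while a comparable one points to processing or other tissue structure.

Matching removes the difference in resolution, although it leaves any bias that depends on plaque size or load, which an antibody may alter. The outcome should be described as PCS, since that quantity is not specific to iron. The treatment comparison should be made with both cohorts at 96 µm, processed by the same pipeline.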